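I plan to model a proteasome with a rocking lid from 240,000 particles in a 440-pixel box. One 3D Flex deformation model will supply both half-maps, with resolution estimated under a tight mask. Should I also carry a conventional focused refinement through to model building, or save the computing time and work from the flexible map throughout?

On the second route, all your validation passes through one fitted model, and checks with a common blind spot can agree while both are wrong. Two antibodies can both miss a repeat protein present in mouse tissue, possibly because its shape hides it from each.

Your half-maps might similarly agree on noise introduced by the deformation model. A tight mask can conceal the signs, leaving you overconfident about fine features.

Keep the focused refinement, and compare the two unmasked Fourier shell correlation curves up to Nyquist. Excess high-resolution correlation only in 3D Flex probably means overfitted background, even with a spotless masked curve. Should it appear, fit just the mobile lid into the flexible map, filtered comfortably coarser than the onset, and refine everything together against the focused map under reference restraints.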